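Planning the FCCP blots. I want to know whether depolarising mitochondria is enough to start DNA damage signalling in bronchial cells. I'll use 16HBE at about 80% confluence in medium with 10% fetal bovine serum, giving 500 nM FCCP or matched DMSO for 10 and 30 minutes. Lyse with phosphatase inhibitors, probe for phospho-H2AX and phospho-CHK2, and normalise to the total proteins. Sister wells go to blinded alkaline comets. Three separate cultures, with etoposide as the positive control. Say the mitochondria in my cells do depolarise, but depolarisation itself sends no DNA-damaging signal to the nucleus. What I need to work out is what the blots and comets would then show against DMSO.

With depolarisation given, the question is whether FCCP could move these readouts by another route within 30 minutes.

ATP is the first candidate, since its pool turns over in roughly minutes and uncoupled mitochondria consume it. However, ordinary medium supplies roughly 10 micromoles or more of glucose per 2 mL, against consumption of around a micromole or less per million cells over this period. Glycolysis should keep ATP near the millimolar range, whereas these kinases need roughly tens of micromolar. Suppressing basal phosphorylation would require a far deeper fall than is likely.

Apoptotic DNA cleavage could raise both phospho-H2AX and comet tails, but it generally takes hours to develop, if 500 nM FCCP in serum triggers it at all. It should contribute little by 30 minutes.

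At both times, phospho-H2AX and phospho-CHK2 normalised to their totals should therefore be about the same as with DMSO, including any basal bands from replicating cells. Comets should show the same low tail DNA as DMSO. Etoposide should raise both phosphorylation signals and the tails. That pattern would indicate that depolarisation is insufficient to start detectable DNA damage signalling under these conditions within 30 minutes.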